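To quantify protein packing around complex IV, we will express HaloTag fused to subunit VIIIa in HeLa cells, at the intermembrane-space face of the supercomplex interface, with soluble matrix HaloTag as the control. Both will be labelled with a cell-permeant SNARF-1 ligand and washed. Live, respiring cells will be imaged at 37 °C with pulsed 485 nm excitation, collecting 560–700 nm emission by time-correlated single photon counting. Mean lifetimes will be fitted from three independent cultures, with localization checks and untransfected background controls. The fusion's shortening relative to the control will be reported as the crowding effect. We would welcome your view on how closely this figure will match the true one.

Consider what each dye molecule experiences while you image. On subunit VIIIa, it faces the space into which the respiratory chain is pumping protons, at roughly pH 6.8 to 7.2. On the control, it sits in the matrix, at roughly pH 7.7 to 8.0. The cells maintain that difference for as long as they respire.

SNARF-1 is a pH indicator with a pKa near 7.5, so it will be roughly three-quarters protonated on the fusion and only about a third protonated in the matrix. Its two forms have different lifetimes, with the protonated form normally the shorter-lived, and your 560–700 nm window collects both. Attachment to HaloTag may shift the pKa and lifetimes, but would have to nearly abolish the pH response to make this negligible. Crowding, acting through local refractive index, would probably change the lifetime by only several percent to a tenth. The pH contribution could easily match or exceed that, and would drift if cells cooled or ran short of oxygen while waiting. Neither localization nor background checks would reveal it.

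The control dye also sits in a very protein-rich matrix, so even at equal pH it is not an uncrowded baseline.

I would expect a poor match, most likely an overestimate in which much of the shortening reflects the pH gradient. Permeabilize the cells, block respiration and clamp both compartments to the same pH with ionophores, confirming this with SNARF's two-band emission ratio. Then compare the fusion with HaloTag on an exposed complex IV site facing the same space. For respiring cells, use that same-side control with a pH-insensitive dye whose lifetime you have calibrated against crowding.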